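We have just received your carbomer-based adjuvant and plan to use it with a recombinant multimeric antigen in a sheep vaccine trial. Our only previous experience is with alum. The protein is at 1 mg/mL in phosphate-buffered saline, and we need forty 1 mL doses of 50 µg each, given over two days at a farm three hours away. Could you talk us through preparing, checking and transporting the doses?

I'd prepare 50 mL to allow for syringe losses and testing, which takes 2.5 mL of your protein for 50 µg/mL. Unlike alum, carbomer needs no adsorption step, but its viscosity depends on pH and salt. First check your product sheet for the use rate and whether it comes neutralized, as this varies between formulations. Final carbomer levels are typically 0.1 to 0.5%.

Work aseptically, because the finished mixture cannot be sterile filtered. For a product used at 20% by volume, for example, combine 10 mL of adjuvant with about 35 mL of sterile PBS. If it is acidic, bring it to pH 7.0 to 7.4 with sterile sodium hydroxide before adding protein, since acid can dissociate multimers. Add the antigen slowly, make up to 50 mL and stir gently for about 30 minutes without foaming.

Try a 2 mL pilot this week and hold it refrigerated for 48 hours. It should keep its pH, stay free of lumps and pass easily through a 21 gauge needle. Some haze is normal. Compare it with unadjuvanted protein by a conformation-sensitive ELISA or native gel, including a freshly mixed sample to reveal polymer interference. Keep carbomer off SEC columns, which it can clog. If the antigen deteriorates, carry it separately and add it to measured, neutralized adjuvant on each morning.

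If you need antibodies to the intact multimer, also run that comparison after 6, 24 and 72 hours at 37°C. Carbomer-lecithin can degrade otherwise stable HIV envelope trimers within days at body temperature, though your antigen and formulation may differ. Rapid loss doesn't prove the vaccine will fail, but is a reason to consider another adjuvant or lightly cross-linking the protein and retesting.

If the refrigerated pilot holds up, formulate the day before and fill separate sterile vials for each day, keeping a sample in the lab. Transport them at 2 to 8°C with a temperature logger, padded away from conditioned ice packs so they cannot freeze, and arrange a fridge overnight.

At the farm, let each vial lose its chill, invert it gently and draw up slowly using Luer-lock syringes. Inject at a consistent, clean, dry neck site by your protocol's route, with a fresh needle per sheep, and discard opened vials daily. Watch the animals for 30 minutes and check sites over the following week, when mild, temporary swelling is common.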